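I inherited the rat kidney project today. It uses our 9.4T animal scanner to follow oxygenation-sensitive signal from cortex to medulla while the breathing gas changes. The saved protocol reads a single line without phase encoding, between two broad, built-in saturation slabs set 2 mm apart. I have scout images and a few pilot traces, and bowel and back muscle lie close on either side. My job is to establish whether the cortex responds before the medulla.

First I must image the actual line, with phase encoding restored and timing unchanged. Broad slabs have gradual edges, so my traces could include bowel and muscle. I'll start slightly above 2 mm and step down, recording width and centre signal. Scanners differ over whether overlap is needed, so I'll go there only while the centre stays usable. Tightening also saturates the kidney I want. Failing that, I'll need thin, sharp inner bands plus thick outer ones. Those reach about 4 mm in human heads, but I must measure what they achieve here.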